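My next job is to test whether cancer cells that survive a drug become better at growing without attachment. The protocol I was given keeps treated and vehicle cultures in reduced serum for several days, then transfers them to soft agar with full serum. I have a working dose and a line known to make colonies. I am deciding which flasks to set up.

I need untreated flasks in both reduced and full serum, ideally each with a treated partner. Low serum before harvest can nearly erase colony formation even in full-serum agar, making preserved ability look newly acquired. I will fix serum from seeding, plate equal viable numbers, and subtract untreated from treated colonies per cell within each level. Outgrowing only the low-serum control supports a claim for that condition alone. Since the evidence covers just one line, I will pilot both untreated precultures and drop the extra arms if they agree.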